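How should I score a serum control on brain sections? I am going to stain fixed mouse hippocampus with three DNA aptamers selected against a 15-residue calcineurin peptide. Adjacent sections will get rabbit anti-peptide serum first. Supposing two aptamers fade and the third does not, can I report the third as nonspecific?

The customary rule rejects whatever the serum fails to block, but it assumes that the antibodies cover every aptamer site. They can leave one free even on 15 residues. Real binders can escape blocking with a PTEN peptide and rabbit antiserum in fixed mouse cerebellum, so check your system.

Capture immune and pre-immune antibodies on separate protein A beads and wash. Incubate each for an hour with or without 3 µM peptide, then for an hour with 1 µM aptamer, washing three times after each incubation. Run a blocked aptamer separately. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and count copies in replicates by real-time PCR against standards. Enrichment needing both peptide and immune antibody shows a free site. Without it, verify peptide capture and leave specificity open.

Then check that a 50-fold molar excess of recombinant calcineurin, premixed and kept with 250 nM aptamer, reduces staining, and blot an aptamer pull-down for calcineurin. Control both with an unrelated aptamer. Neither excludes extra targets, which knockout tissue tests better. Keep the third aptamer and report it as under evaluation.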